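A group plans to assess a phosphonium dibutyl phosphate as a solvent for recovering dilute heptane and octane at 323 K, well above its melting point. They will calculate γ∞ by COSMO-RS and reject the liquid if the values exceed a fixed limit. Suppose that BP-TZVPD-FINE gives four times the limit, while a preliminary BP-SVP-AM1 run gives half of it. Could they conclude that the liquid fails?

One might fear that the salt would be solid and the liquid model inapplicable, but the working temperature rules that out.

The weak point is settling a disagreement about magnitude in favour of the more sophisticated calculation. Sophistication in one part of a model can change its bias with no gain in accuracy, probably because the remaining approximations matter more.

Here the improved part is the quantum chemistry, while the treatment of interactions remains approximate. In pyrrolidinium and morpholinium diethyl phosphates, FINE can exaggerate alkane γ∞ about tenfold. A similar error here would turn a pass into a failure and discard a useful solvent. That is only a possibility, because both ions differ and laboratories report mixed results.

Neither verdict is therefore established. In the diethyl phosphates, the best level depends on the solute family: inexpensive BP-SVP-AM1 tends to be closest for hydrocarbons, though low, BP-TZVP is lower, and FINE wins for alcohols, ketones and ethers. A new anion needs its own benchmark. The group should find or measure γ∞ for several alkanes in a dibutyl phosphate, run all three levels, and select the smallest root mean square of ln(predicted/measured). If the chosen prediction lies within that error of the limit, they should measure heptane and octane directly before deciding.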